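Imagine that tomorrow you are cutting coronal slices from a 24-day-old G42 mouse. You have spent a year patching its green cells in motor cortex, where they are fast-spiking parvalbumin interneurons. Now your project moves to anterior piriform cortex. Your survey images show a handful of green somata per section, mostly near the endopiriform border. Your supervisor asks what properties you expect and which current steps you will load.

Most of you would quote the motor cortex numbers with generous error bars. But why are there so few cells, and why so deep? When labeling thins out and shifts, the transgene may have picked out another kind of neuron.

Here it has. Expect about 450 megohms, spikes a millisecond wide, and adapting trains that top out around 70 hertz. Your borrowed resistance would be roughly sevenfold too low.

Now use Ohm's law. The step equals the voltage change you want divided by resistance, so 4.5 millivolts takes 10 picoamps. Load increments of 5 to 10 picoamps for passive properties and about 10 near threshold.

Then convince a skeptic. Patch green neocortical cells in the same slice to show that fast spiking survives in your hands. Compare counts and recordings with piriform PV-Cre cells, standardize the electrical features, and run Ward's clustering. If your cells fall apart from that group, they cannot speak for parvalbumin interneurons. Stain for parvalbumin too, because its presence here is unproven. These expectations rest on limited juvenile data, so remeasure in adults.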